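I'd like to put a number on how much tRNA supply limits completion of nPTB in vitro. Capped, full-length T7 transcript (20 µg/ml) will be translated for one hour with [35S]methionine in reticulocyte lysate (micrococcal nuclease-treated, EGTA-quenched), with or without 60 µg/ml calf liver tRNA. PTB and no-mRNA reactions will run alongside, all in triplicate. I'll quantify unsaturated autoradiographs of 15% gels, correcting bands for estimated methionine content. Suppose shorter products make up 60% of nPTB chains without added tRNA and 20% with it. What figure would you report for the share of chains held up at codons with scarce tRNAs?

Let's start with 100 nPTB chains, since the methionine correction turns band intensity into approximate chain numbers. Without added tRNA, 60 are short, and with it, 20 are short. Before we credit tRNA supply with the difference, we should ask what else could produce it.

Suppose ribonucleases cut the transcript. Ribosomes would run to the broken ends and leave products that resemble stalled chains. However, micrococcal nuclease needs calcium, which the EGTA has removed, and reticulocyte lysate has little endogenous ribonuclease activity. Any cleavage common to both reactions also contributes to the 20 short chains that remain. To explain the rescue, cleavage would have to truncate a large share of chains and be largely blocked by the added tRNA acting as a decoy. That is unlikely in a lysate already rich in RNA, and mostly full-length PTB in both conditions would argue further against it. Meanwhile, we have a natural explanation: reticulocyte tRNA is tuned to globin synthesis, and liver tRNA supplies species that nPTB's unusual codon usage demands.

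Next, we should consider what the remaining 20 represent. They could include internal starts, broken templates, chains still in progress or stalls that this tRNA dose fails to relieve. We cannot assign them to tRNA shortage, and incomplete rescue would make our estimate somewhat low. Even if all 20 were unrelieved stalls, the figure could rise only to 60, so the conclusion of a substantial limitation would hold.

We would therefore report that about 40% of detected nPTB chains are held up by tRNA supply, measured as the share rescued by 60 µg/ml calf liver tRNA in a one-hour reaction. That is two-thirds of the short products, with completion doubling from 40% to 80%. We should give it as a somewhat conservative estimate for this lysate.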